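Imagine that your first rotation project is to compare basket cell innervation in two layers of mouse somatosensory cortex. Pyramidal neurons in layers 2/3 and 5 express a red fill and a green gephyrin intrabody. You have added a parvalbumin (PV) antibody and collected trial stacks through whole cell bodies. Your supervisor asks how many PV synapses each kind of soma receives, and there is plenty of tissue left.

The decision that matters most is what you will call a synapse. If you insist on a green punctum, you may throw away about 60% of the touching boutons. Some are bystanders, but many are real, since roughly 20–35% of verified somatic inhibitory synapses lack detectable gephyrin. You will also favour big boutons. Let the receptor decide instead.

First, prepare tissue showing the fill, PV, VGAT and the GABA-A receptor α1 subunit, keeping gephyrin as your fifth channel.

Second, turn that channel off. Reconstruct the soma and collect every touching bouton positive for both PV and VGAT. Repeat with different minimum sizes, because a severe cutoff removes the gephyrin-negative ones preferentially.

Third, keep a contact as a synapse if α1 sits between the bouton and your cell. For confocal work, validate the allowed distance by shifting one channel to measure chance matches. If you use array tomography at 70 nm, demand GAD, VGAT and synapsin together in two or more consecutive sections, with α1 alongside in at least one.

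Fourth, turn gephyrin back on, step through each entire contact, and mark it detected or undetected. Undetected may mean scarce, and it tells you nothing certain about function.

Fifth, give three numbers for every cell and mouse: appositions, receptor-confirmed synapses and the fraction with gephyrin. That fraction varies too much for a universal correction.

Are your numbers sensible? Anticipate around 100 appositions in layer 2/3 and 125 in layer 5, or about 0.15 per square micrometre. Resist adjusting thresholds until everything colocalises. Strong gephyrin on neighbouring dendrites at that depth suggests your labelling worked.

Finally, these expectations rest on limited evidence, and labs have reached differing answers. Take some negative contacts to array tomography or serial electron microscopy and see for yourself how many are synapses.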